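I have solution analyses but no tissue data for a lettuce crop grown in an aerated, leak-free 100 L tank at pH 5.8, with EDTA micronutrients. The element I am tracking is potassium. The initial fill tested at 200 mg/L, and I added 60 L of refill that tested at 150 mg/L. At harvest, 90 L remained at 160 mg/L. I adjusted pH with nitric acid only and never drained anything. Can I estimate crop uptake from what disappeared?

Go ahead and calculate uptake by difference, which gives about 14.6 g of potassium.

The element that makes this approach risky in tanks like yours is manganese. Anything from none to over half of the manganese that leaves the solution can be absent from the plants, even when it is chelated and the pH stays at 5.8. For manganese, you would need tissue masses and concentrations to get more than an upper bound. You are tracking potassium, though, which stays soluble in ordinary nutrient solutions and is not removed by oxidation. Like most nutrients, it normally balances to within about 10%.

Here is the full calculation.

1. Multiply the starting volume by its measured concentration. Your 100 L at 200 mg/L supplied 20,000 mg.

2. Do the same for the refill. Your 60 L at 150 mg/L supplied another 9,000 mg.

3. Count anything added for pH control. Nitric acid contributes no potassium, so the total input is 29,000 mg. Potassium hydroxide would have counted if you had used it.

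4. Work out what remained, using the actual volume at harvest. Your 90 L at 160 mg/L held 14,400 mg.

5. Subtract the remainder from the input. This gives 29,000 − 14,400 = 14,600 mg, or 14.6 g. Divide by the number of heads if you want uptake per plant.

The accuracy depends mostly on your volumes and on counting every addition. Looking only at the change from 200 to 160 mg/L would miss most of the uptake, because the refills kept replacing what the lettuce removed. You have already covered the other common source of error by testing the fresh solutions instead of relying on the recipe.

Report the result as potassium uptake estimated from solution depletion. You do not need to grow another crop for tissue analysis to answer this question.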